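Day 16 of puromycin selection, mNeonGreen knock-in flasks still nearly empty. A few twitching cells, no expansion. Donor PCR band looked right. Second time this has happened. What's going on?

Most likely you have no viable integrants, and those twitching cells are dying. Assuming these are trypanosomatids, I'd restart.

Suspect the targeting first, because a correct donor band says nothing about cutting or homology. Check the guide, PAM and arms against your strain, confirm that the guide template amplified, and verify Cas9 (and T7 polymerase, if used).

Next, selection may be too harsh. Use the lowest puromycin dose that kills parental cells, after overnight recovery. Finally, the fusion may be harmful, in which case tag the other terminus.

Repeat alongside a proven tagging construct and a no-DNA control. If the proven one works, redesign your guide or tag. If it also fails, check the line, electroporation and drug, and try blasticidin instead. Keep an unselected aliquot for junction PCR at 48 hours, as a band would show that integration occurred.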